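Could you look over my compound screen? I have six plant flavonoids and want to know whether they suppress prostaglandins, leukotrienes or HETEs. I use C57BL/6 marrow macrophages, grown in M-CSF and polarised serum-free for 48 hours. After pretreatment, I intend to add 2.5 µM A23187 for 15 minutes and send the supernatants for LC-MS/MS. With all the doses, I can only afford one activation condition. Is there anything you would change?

I would change the activator. That ionophore pulse can leave these macrophages making so little that inhibition becomes hard to measure. Get sterile-filtered Staphylococcus aureus-conditioned medium, which tends to give substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. After pretreatment, apply it at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, keeping to one batch. Experience differs among labs, so first try it without flavonoids and make sure that the cells survive and each product class rises above a 1% uninoculated broth control.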